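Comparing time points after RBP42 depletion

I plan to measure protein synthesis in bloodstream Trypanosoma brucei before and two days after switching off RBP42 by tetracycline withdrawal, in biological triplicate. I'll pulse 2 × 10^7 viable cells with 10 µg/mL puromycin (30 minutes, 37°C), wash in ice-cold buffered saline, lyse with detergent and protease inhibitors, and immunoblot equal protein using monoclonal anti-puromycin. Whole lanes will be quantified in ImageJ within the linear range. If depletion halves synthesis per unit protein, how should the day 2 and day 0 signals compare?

Puromycin is incorporated into growing polypeptides, so the whole-lane signal after a fixed pulse reflects translation during that pulse. Loading equal protein expresses this per unit protein, which is the quantity in question, even if depleted cells change in size.

One possible error is antibody binding to pre-existing proteins. Such background would add to both lanes and would not cancel in the ratio. If it made up 10% of the day 0 signal, a true halving would read as 0.55, and it would have to equal the specific day 0 signal to raise the ratio to 0.75. Puromycin has no natural counterpart in trypanosome proteins, and a monoclonal antibody normally gives little background beside the strong smear from a 30-minute pulse. An unpulsed lysate from each time point allows any small contribution to be subtracted.

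The samples also differ in tetracycline exposure and time in culture. At the usual induction concentration of about 1 µg/mL, tetracycline has little effect on cytosolic translation, so its removal should not appreciably offset a twofold fall. Overgrowth could lower synthesis independently of RBP42, but routine dilution to keep cells in logarithmic growth avoids this. With the same line, viable cell number, medium and pulse conditions, puromycin exposure should be comparable, and there is no particular reason to expect uptake or turnover of labelled peptides to change enough to hide the effect.

The day 2 lanes should therefore give about half the integrated signal of the day 0 lanes after background subtraction. They should appear as a generally fainter smear, with equal total-protein staining confirming the loading.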